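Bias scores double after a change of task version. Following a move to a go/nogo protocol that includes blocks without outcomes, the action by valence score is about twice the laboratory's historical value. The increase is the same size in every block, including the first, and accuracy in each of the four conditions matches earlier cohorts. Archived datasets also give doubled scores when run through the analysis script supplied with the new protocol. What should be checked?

Check how the new script defines the score. It most likely sums two differences that the old script averaged. Because archived data also double and the four accuracies are unchanged, the increase comes from the analysis, and there is no sign that the blocks without outcomes have altered behaviour.

The quickest test is to give both scripts an artificial dataset with accuracies of 90% for go-to-win, 70% for go-to-avoid, 60% for nogo-to-win and 80% for nogo-to-avoid. Go-to-win minus go-to-avoid is 20 points, as is nogo-to-avoid minus nogo-to-win, so summing gives 40 and averaging gives 20. Then look at the following, in order:

1. Look for a missing division by two. Mean congruent accuracy minus mean incongruent accuracy is exactly half the difference of differences. Both are legitimate definitions, and halving the new score restores the historical scale.

2. If the score is a regression coefficient, compare the factor coding. Changing one factor from ±1 to ±0.5 doubles the interaction coefficient, while changing both quadruples it. The same change to a single congruence predictor also doubles its coefficient. Use the same coding throughout.

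3. If the formula and coding match, print the intermediate values from each script and find the first step where they diverge. A denominator that counts only half the trials, or a merge that duplicates rows before a sum, could also double the result.

To confirm, plot new against old scores for the archived participants. A pure scaling difference puts every point on a line through zero with a slope of two. Any scatter indicates an additional difference, such as trial exclusions or the handling of late responses.

Once the scripts agree, adopt one definition, rerun all cohorts with it, and state the formula in the methods. Uniform rescaling leaves t statistics, p values, correlations and standardised effect sizes unchanged, so only analyses that mixed the scales or used a fixed cutoff need correcting. No data need to be collected again.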